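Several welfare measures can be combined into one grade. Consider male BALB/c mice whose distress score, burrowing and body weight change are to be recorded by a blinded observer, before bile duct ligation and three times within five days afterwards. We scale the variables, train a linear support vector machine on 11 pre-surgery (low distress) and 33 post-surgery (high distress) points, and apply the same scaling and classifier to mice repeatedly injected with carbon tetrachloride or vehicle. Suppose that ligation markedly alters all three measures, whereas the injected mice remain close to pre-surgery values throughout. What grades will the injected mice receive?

The signal begins as a mouse's condition and is captured as a distress score, a burrowing value and a weight change. Anything that alters none of these, or resolves between observations, is left behind at this stage. Scaling then converts the readings into three coordinates. Because the training scale is reused, small fluctuations in injected mice stay small. The classifier finally reduces those coordinates to one side of a plane, discarding differences within each class.

The plane could partly reflect chance, since the 44 points amount to repeated observations of about 11 mice. However, a linear boundary in three dimensions has little freedom, and ligation shifts all three measures markedly. Sampling noise might tilt it, but would have to move it across most of the gap to misclassify points near baseline, which is unlikely.

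The threefold excess of postoperative points could also pull the boundary towards the baseline cluster. That matters when classes overlap substantially or regularisation is very strong. With well-separated groups, the nearest points set the margin, and additional distant points have little influence.

The injected mice should therefore be graded as low distress at all or nearly all time points, whether given carbon tetrachloride or vehicle, with perhaps an occasional high grade from an unusually poor burrowing session. That grade means their measurements resemble the preoperative state more than the days after ligation. It does not exclude mild or brief distress, or liver injury.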